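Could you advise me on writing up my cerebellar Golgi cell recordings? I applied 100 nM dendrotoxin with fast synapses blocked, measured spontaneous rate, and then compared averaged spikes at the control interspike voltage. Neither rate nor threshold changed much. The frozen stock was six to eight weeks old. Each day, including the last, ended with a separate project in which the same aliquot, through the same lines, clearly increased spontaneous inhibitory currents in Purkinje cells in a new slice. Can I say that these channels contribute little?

Flat results like yours arise when the blocked channels have little influence on firing, when the toxin has weakened, or when depolarization hides a small threshold shift. Weakening is a concern with unverified dendrotoxin stored for more than about four weeks, even frozen, although that cutoff is only a precaution from one laboratory's experience.

Your Purkinje recordings settle the matter. The same aliquots acted on a known responder through the same tubing right up to the final day, which outweighs their age. You also compared spikes at matched voltage, so go ahead with the ordinary paired analysis.

Subtract control from toxin values for each cell and plot the differences. For independent cells, calculate the 95 percent confidence interval as the mean difference plus or minus t times its standard error, with n minus 1 degrees of freedom. Real effects can be as small as 1.5 mV in threshold or 15 percent in rate. If your intervals exclude meaningful changes, report that dendrotoxin-sensitive channels contribute little to somatic firing under these conditions, and mention the Purkinje responses.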